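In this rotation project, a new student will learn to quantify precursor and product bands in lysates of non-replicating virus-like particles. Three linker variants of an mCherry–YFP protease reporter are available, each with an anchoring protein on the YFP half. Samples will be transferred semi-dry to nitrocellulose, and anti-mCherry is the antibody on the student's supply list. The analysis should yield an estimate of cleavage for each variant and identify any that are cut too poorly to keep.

The supply list covers only the mCherry side of the cut, and that side gives the low answer. In particle lysates of these reporters, the anti-mCherry cleaved fraction is several-fold below the anti-GFP fraction. Free mCherry can look faint even when the YFP side indicates that about half is cut. Anti-GFP will therefore be added to the list, and the student will proceed as follows.

1. Each lysate will be loaded in duplicate lanes. One will be probed with anti-mCherry and the other with anti-GFP, which recognizes the YFP half.

2. The student will select unsaturated exposures and measure the product, P, and the uncleaved precursor, U, above background. The two antibodies detect different products, so each band will be identified by its expected size.

3. P/(P + U) will be calculated separately for each lane. The student should be able to explain that this assumes equal recovery and equal signal per molecule for precursor and product.

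4. The two fractions will be compared for a partly cleaved sample. Because one cut produces one of each fragment, a much lower mCherry fraction will show that the discrepancy is present in our blots.

5. Particles of each variant will be permeabilized and imaged for mCherry release. The anchor retains uncut reporter, and no membrane transfer is required. Release fits the higher blot estimate better, but neither is an absolute standard, so the release and anti-GFP results will be reported side by side.

6. The mCherry fractions will be used for broad trends among samples blotted alike and marked as possible large underestimates. Some constructs change rank between assays, so these fractions will not settle a close contest between linkers.

A variant will be dropped for poor cleavage only if the anti-GFP blot and the release assay both point that way.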